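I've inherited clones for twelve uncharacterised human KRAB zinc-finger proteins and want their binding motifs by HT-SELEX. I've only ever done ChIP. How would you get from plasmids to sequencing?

I'd express them as GFP fusions in wheat germ extract, capture them on anti-GFP magnetic beads and run four selection rounds in one plate. Human cells seem the natural host, but zinc-finger arrays tend to yield motifs more often from wheat germ, for reasons that are unclear. Sequence the clones first, then subclone each complete finger array with about 20 flanking residues into an SP6 wheat germ vector with N-terminal eGFP, since dropping the KRAB domain often helps solubility. Run duplicates, with GFP alone and CTCF as controls.

Use a high-yield coupled transcription-translation reaction, allowing 5 µl per selection per round. Check size by western and freeze single-use aliquots. A correct band confirms expression, but only selection will tell you whether the protein is active. E. coli is cheaper but often struggles with long arrays.

Order a library with 40 random bases, to accommodate long sites, between Illumina-compatible handles, and make it double-stranded by primer extension. Capture each protein on about 5 µl of beads and wash with high salt to remove extract and template DNA. Add roughly 500 ng of library in 50 µl of 20 mM HEPES pH 7.5, 75 mM KCl, 2 mM MgCl2, 50 µM zinc sulphate, 1 mM DTT, 0.05% Tween and 5 µg/ml poly(dI-dC). Mix for an hour at room temperature, then wash five times in buffer without competitor.

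Amplify directly from the beads, usually for 10 to 15 cycles, and carry about 100 ng onto fresh protein. Stop PCR before the plateau, because overcycling produces mismatched duplexes that bind poorly. Contamination spreads much more readily than in ChIP, so barcode each well's library and keep amplified DNA away from stocks.

Index every round, including the starting library, and sequence about half a million single-end 100-base reads each, with 10 to 20% PhiX. Autoseed or STREME should find motifs that strengthen over rounds and agree between duplicates. Expect perhaps half to fail, as this is a difficult family. Retry those from 293T cells, in case they need mammalian modifications or partners. Transfect one six-well dish per construct and lyse after 48 hours in buffer with 1% Triton, 400 mM NaCl, protease inhibitors and no EDTA. For the rest, use your ChIP experience on full-length tagged proteins, checking published KRAB ChIP-exo data first.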